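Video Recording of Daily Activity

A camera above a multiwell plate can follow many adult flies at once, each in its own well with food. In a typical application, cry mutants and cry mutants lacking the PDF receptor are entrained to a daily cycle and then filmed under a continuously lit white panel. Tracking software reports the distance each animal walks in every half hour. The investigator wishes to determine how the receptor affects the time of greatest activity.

The panel setting is part of the treatment. Flies lacking CRY retain visual light input, and the further loss of PDF signaling makes their activity phase sensitive to intensity. Receptor mutants may lag controls by several hours in dim light yet coincide with them in bright light. In flies lacking the peptide, the lag can become a lead. Because cry controls change little, a single setting can give a tidy, repeatable result that fails to generalize.

**Vary the illumination.** This step matters most. Assign about 30 flies of each genotype to each of approximately 30, 300 and 1,000 lux, measured beneath the plate lid. Film with infrared backlighting so that tracking quality stays constant. Match temperature and entrainment, and document the lamp type and, where possible, irradiance.

**Measure phase early.** Film for nine days. Fit y = M + A cos(2π(t − φ)/24), with A positive, to each fly's second day, counting t from projected lights-on. The peak time is φ. Estimates from the whole record are unreliable because double-mutant rhythms last only four or five cycles.

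**Describe the rhythms.** Tabulate period and rhythmicity by condition. Expect somewhat more than half of double mutants to be arrhythmic over days three to nine. Their periods are roughly two hours shorter, which contributes even to early phase differences.

**Compare within each level.** Convert peak times to angles, average their sines and cosines, and recover the mean with atan2. In hours, calculate D = ((mutant − control + 12) mod 24) − 12. Resample flies within groups to obtain intervals for the change in D between levels. Insert extra levels where a jump approaches twelve hours.

**Replicate and interpret.** Run the series again, allowing for a few hours of variation between runs. Assign a general direction only if it persists across intensities, and otherwise state each difference with its light level. Movement alone cannot demonstrate a shifted molecular clock. That claim requires measuring PER cycling and nuclear versus cytoplasmic localization in the fifth small ventral lateral neuron and CRY-positive dorsal lateral neurons.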